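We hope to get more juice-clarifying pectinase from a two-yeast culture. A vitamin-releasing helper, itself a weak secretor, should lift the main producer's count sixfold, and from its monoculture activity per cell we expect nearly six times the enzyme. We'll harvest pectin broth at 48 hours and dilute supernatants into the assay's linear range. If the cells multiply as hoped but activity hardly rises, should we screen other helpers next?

A maxed-out assay is the familiar explanation for a flat reading, but your dilutions take care of that. The untested step is the assumption that more producers mean proportionally more product. A population that eases off as its product does its work can finish with similar totals over a wide range of sizes.

Amylase from soil bacteria can plateau with density, probably because released sugars repress its expression. I can't say that your yeasts do likewise, but if so, the sixfold target is too high. You would blame the helper for suppressing secretion, and replacements that only boosted growth would disappoint equally.

Before screening, find out whether per-cell scaling has invented that suppression. Grow each yeast by itself to a series of final densities spanning its solo and mixed counts, with identical starting pectin and a 48-hour harvest. Try helper spent medium at 1:40 to 1:10 to raise the producer's density, first removing enzyme with a membrane rated well below the pectinase's size and confirming that the filtrate is inactive. Compare proportional and saturating fits.

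Check also that the two supernatants' rates add, since pectin-degrading enzymes can act synergistically. If they do add, sum the curves at coculture counts, with the unscaled monoculture sum beside them as a benchmark. Suspect the helper only if the mixture falls clearly below the curves' prediction.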